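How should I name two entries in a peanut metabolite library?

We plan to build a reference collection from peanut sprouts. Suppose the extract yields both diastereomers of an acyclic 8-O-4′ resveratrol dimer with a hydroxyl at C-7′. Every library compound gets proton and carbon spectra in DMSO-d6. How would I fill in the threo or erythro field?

Most people would look for the bigger H-7′/H-8′ coupling, but your two entries will both show around 6–7 Hz in DMSO-d6, which settles nothing.

Overlay their carbon spectra, keeping conditions and referencing the same. Look for the compound whose C-7′ and C-8′ both sit higher in ppm, by something like 0.5–1. Published precedent makes that one threo.

Then redissolve each in acetone-d6 and measure the H-8′ doublet, expecting near 7 Hz for threo and 6 Hz for erythro. Enter the names the carbons give, and flag them as unconfirmed if acetone fails to agree.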